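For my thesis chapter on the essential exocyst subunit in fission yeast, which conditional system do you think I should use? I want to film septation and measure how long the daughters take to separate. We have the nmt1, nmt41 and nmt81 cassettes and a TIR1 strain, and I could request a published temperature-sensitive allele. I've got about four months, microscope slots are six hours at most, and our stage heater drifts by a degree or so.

I'd use an auxin-inducible degron in your TIR1 strain. Depletion can be fast enough to film the first affected division within a six-hour slot, and it won't depend on your heater. Request the temperature-sensitive allele now as well, since not every protein degrades well enough.

1. Check which TIR1 you have. The F74A version works with about 100 nM 5-adamantyl-IAA and generally depletes much better in pombe than wild-type TIR1 with about 0.5 mM NAA, so it is worth obtaining.
2. Tag the subunit at its own locus, using an end known to tolerate GFP. Confirm that growth and septation are normal without auxin.
3. Measure depletion by western blot at 0, 30, 60 and 120 minutes, and check that auxin blocks growth and makes septated cells accumulate.
4. Add auxin before your slot, timed from that blot, and include it in the agarose pad. Film several fields every three to five minutes at about 30 °C. Brightfield or DIC is enough to time septum appearance to separation.
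5. Compare with the tagged strain plus solvent and the untagged TIR1 strain plus auxin, on three separate days. Keep cells that never separate in the analysis as censored observations, because dropping them understates the delay.

Give the degron about six weeks. If depletion is incomplete, put the tagged gene under nmt81, or nmt41 if nmt81 can't support normal growth, and add thiamine several hours before auxin. A promoter swap may itself slow separation even if growth and transcript levels look normal, so comparing only treated and untreated cells could understate the delay. Time the untreated strain against its parent too. If they differ, report the delay relative to the parent and check that a copy of the gene under its own promoter restores normal timing. I wouldn't use nmt shutoff alone for timing, as it takes several generations and leaves cells unevenly depleted.

The temperature-sensitive allele becomes the better choice if the tag impairs function or time runs short. Shift to 36 °C in an incubator before imaging, log the temperature near the sample, and mix in marked wild-type cells so both experience the same drift. Even if the degron works, a simple septation count in that mutant would be good independent support for the chapter.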